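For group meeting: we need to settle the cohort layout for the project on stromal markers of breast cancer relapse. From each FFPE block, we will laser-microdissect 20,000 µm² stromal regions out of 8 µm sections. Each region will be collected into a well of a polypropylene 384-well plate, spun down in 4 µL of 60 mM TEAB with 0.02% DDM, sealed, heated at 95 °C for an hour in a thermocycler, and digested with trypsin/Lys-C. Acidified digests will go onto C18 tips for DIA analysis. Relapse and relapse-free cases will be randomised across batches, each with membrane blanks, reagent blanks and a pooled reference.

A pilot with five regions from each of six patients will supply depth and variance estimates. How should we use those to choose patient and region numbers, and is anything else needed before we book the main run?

We are treating a fixed area as a fixed amount of comparable material, which is reasonable for the densely cellular tissue this kind of preparation suits. Breast stroma may behave differently. The same 20,000 µm² could hold a hundred lymphocytes or a handful of fibroblasts in dense collagen, and crosslinked matrix may dissolve unevenly in mild detergent. We therefore risk shallow, collagen-dominated profiles in which apparent markers mostly reflect cell content. The pilot could even look reassuring, because abundant matrix proteins may reproduce well while cellular proteins go missing. A default search would also miss many hydroxyproline-containing peptides, understating how much collagen we loaded.

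Other worries look smaller. Evaporation from 4 µL should be manageable in a sealed plate under a heated lid, and DDM and polypropylene limit adsorption. Blanks cover contamination, while randomisation and the pooled reference cover batch drift. None of those tells us whether a region contains enough cells, and we cannot yet know how serious that problem is.

For sizing, the variance of a patient's mean is the between-patient variance plus the within-patient variance divided by the number of regions. If the two components are similar, going from three regions to five cuts it by only a tenth, so extra patients soon become more valuable. Six patients give a rough estimate, so we should use a pessimistic value. Detecting a one-standard-deviation difference with 80% power at a threshold of 0.001 takes roughly 37 patients per group.

Before booking, let's count nuclei in each pilot region before cutting, and search the data with proline hydroxylation allowed, so we can compare depth and collagen share against cell count. If sparse regions lose the cellular proteins, we pool adjacent cuts up to the count where depth levels off. We then size the cohort from cellularity-adjusted variances, provisionally with three regions each and the patient as the unit of analysis.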